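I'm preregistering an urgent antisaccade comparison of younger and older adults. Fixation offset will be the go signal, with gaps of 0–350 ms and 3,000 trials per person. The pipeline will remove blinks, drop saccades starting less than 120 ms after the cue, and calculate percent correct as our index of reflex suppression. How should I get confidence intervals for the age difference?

**Best answer:** Before choosing intervals, look at what goes into them: a time course with its beginning cut off and its remainder averaged. If different processes dominate at different times, trimming can erase one while averaging confounds the rest. No error bar repairs that.

In urgent tasks, the cue's pull can be strongest at about 100 ms, inside your excluded range. What survives combines recovery from capture, rule lapses and each person's pace. Should older adults be captured later, the cutoff would remove more of the younger group's capture errors, exaggerating any age deficit.

Preregister curves of accuracy against cue-to-saccade time, with the fast responses restored. Count first saccades within 45° of the goal as correct and within 45° of the cue as errors, and use sliding 20–40 ms bins for each person. Fit a function that allows a dip. Make the rising crossing of 75% your primary score, measure capture as the shortfall below chance in a fixed early window, and reserve lapse estimates for each group's own plateau. Because reports from different labs disagree, specify checks that the curves begin near 50% and actually dip. Then bootstrap participants within each age group, and trials within each participant, for intervals on the differences in all three scores, and see whether the age differences hold across participants.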